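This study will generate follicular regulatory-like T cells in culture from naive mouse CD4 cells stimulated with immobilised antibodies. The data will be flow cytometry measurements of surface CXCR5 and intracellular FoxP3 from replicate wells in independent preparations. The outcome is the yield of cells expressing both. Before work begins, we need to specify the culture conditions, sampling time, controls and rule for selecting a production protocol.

Early TGF-β induces both CXCR5 and FoxP3 in these cells, while each customary supplement sacrifices one marker. Added IL-2 suppresses CXCR5, and IL-6 with IL-21 leaves almost no FoxP3+ cells at day 3.5. The primary condition therefore contains TGF-β as its sole added cytokine.

**Culture.** Flat-bottom 96-well plates will be coated with anti-CD3 and anti-CD28, each at 2 µg/mL. Wells will receive 4×10⁴ cells in 200 µL. As other densities are not established, larger batches will use more wells.

**Additions.** TGF-β (5 ng/mL) will be present at seeding, since adding it a day later yields almost no CXCR5. Anti-IFN-γ and anti-IL-4 will go in simultaneously at 10 µg/mL each, a conventional dose that may need titration. Anti-IL-2 will be omitted because it lowers overall FoxP3. Any replating medium will contain TGF-β to maintain CXCR5.

**Measurement.** We will stain on day 3.5 and gate against wells without TGF-β. Earlier samples would miss emerging double-positives and could count the transient ones formed with IL-6 and IL-21.

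**Is success assured?** No. The recipe works for naive mouse cells on coated plates, where roughly 40% double-positives are expected. Its performance with other sera, human cells or antigen-presenting cells remains open, as does the cells' behaviour after transfer into mice.

**Comparison.** If any part of the system changes, we will run five conditions in replicate: the primary recipe, that recipe without TGF-β, and the recipe separately supplemented with 40 ng/mL IL-2, 10 µg/mL anti-IL-2, or our standard IL-6 plus IL-21. Double-positive counts will rank yield. They will not establish mechanism or suppressive activity.

**Decision.** Should no condition exceed the TGF-β-free control, we will verify the timing and activity of TGF-β before proceeding. Otherwise, production will use TGF-β and the two blocking antibodies, with a supplement accepted only for a reproducible gain.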